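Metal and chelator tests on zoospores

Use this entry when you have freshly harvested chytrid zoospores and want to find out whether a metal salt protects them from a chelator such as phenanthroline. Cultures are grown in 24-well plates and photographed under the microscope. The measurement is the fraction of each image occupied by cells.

1. Prepare duplicate solvent, metal, chelator and combined wells from at least three harvests, since batches vary. Include 100 µM ZnCl₂ from the outset, reducing it if harmful alone.
2. Try 4, 20 and 100 µM phenanthroline, because protection is easiest to see between reversible and overwhelming doses.
3. Record coverage on day 5 to capture growth during exposure. Continue even with apparently empty wells, since metal can keep spores alive without letting them grow.
4. Change every well to 1 mL of medium lacking chelator and added metal. This is the essential step, as it lets survivors develop. Gently pellet and return unattached spores so that losses do not mimic death.
5. Record coverage again on day 9, or later for slow growers. Keep the settings constant and verify sporangia, because precipitate also adds area.
6. Subtract chelator-only from combined coverage at both times to allow for unaided regrowth. A late advantage alone indicates preserved ability to recover.
7. Check doses and timing in your own species, because support for them is narrow and protection may be partial.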